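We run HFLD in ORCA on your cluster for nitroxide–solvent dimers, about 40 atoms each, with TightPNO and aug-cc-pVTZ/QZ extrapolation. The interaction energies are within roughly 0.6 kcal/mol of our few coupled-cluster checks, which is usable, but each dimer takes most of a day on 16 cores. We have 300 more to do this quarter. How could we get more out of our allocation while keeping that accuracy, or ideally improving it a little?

I'd drop the quadruple-zeta step first, since it probably takes most of the time. Try counterpoise-corrected aug-cc-pVTZ alone, then the much cheaper def2-TZVP(-f). Much of your 0.6 kcal/mol probably comes from HFLD omitting non-dispersive correlation, which a larger basis cannot fix.

Next, try NormalPNO with TCutPairs tightened to 1e-5, and use RIJCOSX if you aren't already. Keep the SCF tightly converged. The monomers need only reference energies, so skip any correlated runs on them, and use the same type of open-shell reference for radical and dimer. Default to the UHF energies unless spin contamination is strong, since only the dispersion step needs restricted orbitals. If you have been using the quasi-restricted energies, rescore your coupled-cluster checks with the UHF values already in your outputs, though nitroxides may gain little.

For better accuracy, my best bet is to test wB97M-V/def2-QZVP alongside this. It is usually very good for neutral noncovalent complexes, should cost far less than your current protocol, and may well beat 0.6 kcal/mol. If you only need total interaction energies and it passes your checks, use it for all 300. Stay with HFLD if you need its dispersion term or continuity with earlier results.

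To choose, expand your coupled-cluster set to about ten dimers covering hydrogen-bonded and dispersion-bound cases, using counterpoise-corrected DLPNO-CCSD(T1) with TightPNO and basis extrapolation. Compare both mean signed and worst errors. If the error is consistent within a solvent class, fit an offset and test it on a few dimers left out of the fit. Should both cheap routes fail for one class, reserve the expensive treatment for that class.

Finally, time one dimer on 4, 8 and 16 cores and compare core-hours, because two 8-core jobs usually get more done than one 16-core job. Use node-local scratch and set %maxcore to about 75% of the memory available per core. Your current plan costs roughly 100,000 core-hours, so even a modest saving will pay for the benchmarking.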